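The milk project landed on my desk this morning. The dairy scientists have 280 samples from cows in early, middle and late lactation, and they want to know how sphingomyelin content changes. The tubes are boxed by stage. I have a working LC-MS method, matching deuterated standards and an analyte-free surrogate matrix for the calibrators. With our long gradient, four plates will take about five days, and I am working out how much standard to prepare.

What would happen if I calibrated once and worked through the boxes? Lactation stage would line up with injection day. Sphingomyelin's response relative to its deuterated partner can wander over that time, co-elution notwithstanding, and a slope gain of 15% would look like 15% richer milk. Clean peaks would not alert me.

I therefore need enough standard for five complete series, one per plate at regular intervals and one to finish. What matters most is that each milk sample gets converted with whichever acceptable series was injected closest to it. Averaging all five would keep the time trend. Each gets its own line, weighted by 1/concentration, and I subtract its intercept from the sample's area ratio before dividing by its slope.

I will also shuffle the stages across plates and inject pooled milk six times per plate. I do not know how much drift to expect in milk, so I will calculate that pool using both the first curve and the nearest. The corrected values should run flat, without jumps, with a coefficient of variation of 25% or less.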